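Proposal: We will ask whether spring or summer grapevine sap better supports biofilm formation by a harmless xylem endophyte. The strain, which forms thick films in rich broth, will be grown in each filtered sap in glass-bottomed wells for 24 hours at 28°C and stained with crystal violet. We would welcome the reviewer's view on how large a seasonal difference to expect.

Review: The design borrows the habitat's liquid but leaves its solid behind. Attachment depends on both, so cells can be adequately fed and still fail to settle. Here glass replaces a cellulose-rich vessel wall. I would not be surprised by sparse staining in both saps, which would squeeze any difference toward zero and suggest that season is irrelevant.

A xylem bacterium that makes abundant biofilm in broth can make very little in sap on bare glass, probably because that wall is missing. Please pilot a coating of carboxymethyl cellulose coupled to dopamine. Dissolve the conjugate in water at 20 mg/mL, add 20 µL of 1 M NaOH per mL, leave it in the wells overnight at 37°C, and rinse three times. This can raise coverage roughly sixfold, though the evidence is thin and your strain may differ. Run coated and bare wells in both saps, with growth readings and cell-free blanks, since the coating may bind the dye. Compare seasons on whichever surface best separates cultures from blanks.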